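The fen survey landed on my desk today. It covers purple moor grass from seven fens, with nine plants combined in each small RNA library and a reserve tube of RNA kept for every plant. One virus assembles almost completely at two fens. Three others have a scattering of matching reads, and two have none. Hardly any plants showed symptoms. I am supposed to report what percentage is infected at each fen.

First I need RT-PCR on all seven pools, followed by the nine reserve tubes from each pool that amplifies. That includes both fens without reads. Viral small RNAs reflect how actively the host silences a virus as well as how much is present, so nine infected plants might leave almost no trace. One ninth of a strong library's signal tells me nothing dependable about sensitivity elsewhere, and healthy-looking leaves cannot supply a count either.

Before ordering primers, I will gather candidates from all contigs and regional records, map each library against them, and compare primer sites with our assemblies. Every pool gets every assay, with positive and negative controls. I will sequence products in case they are host-derived and re-extract any surprises.

Where methods conflict, I will inspect read lengths, remembering that mixed sizes or a 24-nucleotide peak do not exclude infection. Weak silencing in old infections is a possible explanation, though unproven.

I will report positives over plants tested, with binomial intervals, noting that RT-PCR shows viral RNA without proving replication.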